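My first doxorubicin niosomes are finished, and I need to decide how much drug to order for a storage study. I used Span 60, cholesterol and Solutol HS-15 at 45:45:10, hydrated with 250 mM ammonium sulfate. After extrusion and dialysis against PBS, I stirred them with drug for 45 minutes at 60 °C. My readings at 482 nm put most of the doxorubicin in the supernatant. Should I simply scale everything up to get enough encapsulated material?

Rework the incubation before you order. The 60 °C step comes from phospholipid liposomes, and in your formulation it probably empties the gradient that accumulates the drug. Room temperature is enough for entry. PBS is the other large loss: expect roughly twice the entrapment with pH 9 Tris, where more doxorubicin is in its permeable, uncharged form.

Make a small pilot at 55:35:10, hydrated in 120 mM ammonium sulfate. The lower cholesterol helps modestly, and the extra salt is unlikely to buy anything. After sizing, and just ahead of loading, move it into 0.1 M Tris, pH 9.0. Add 0.2 mL of 1 mg/mL doxorubicin in saline to 1.8 mL of vesicles and put the tube in a dark drawer. Assay at 15, 30 and 60 minutes, pelleting at 4 °C, and choose the time with the highest value of 1 − supernatant concentration/total concentration.

This advice rests on few preparations, so base your order on the pilot, anticipating around 60% entrapment. Check for alkaline precipitation with a vesicle-free tube, and confirm that total drug is conserved. Also load Tris-hydrated vesicles, because the gradient will account for only part of the uptake.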